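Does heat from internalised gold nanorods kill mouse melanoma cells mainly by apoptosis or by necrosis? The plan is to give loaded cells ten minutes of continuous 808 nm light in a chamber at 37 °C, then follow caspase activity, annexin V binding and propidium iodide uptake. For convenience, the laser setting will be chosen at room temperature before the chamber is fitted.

These markers register death whatever caused it, so any injury from light alone enters your apoptosis-to-necrosis ratio. Certain mouse melanoma cultures suffer such injury at 37 °C from powers that leave viability intact at room temperature, where plain medium warms by merely two degrees or so. It follows that the setting must be found inside the warm chamber.

Give particle-free cells of every line ten-minute exposures there at graded powers. Next day, compare viability with unlit wells housed identically. Collect the death markers below the earliest drop, staining a laser-only sample alongside.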